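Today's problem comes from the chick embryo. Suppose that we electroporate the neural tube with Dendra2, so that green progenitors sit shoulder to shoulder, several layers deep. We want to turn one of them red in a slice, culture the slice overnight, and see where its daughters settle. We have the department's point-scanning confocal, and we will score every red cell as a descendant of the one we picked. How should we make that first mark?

Most of you would aim the 405 nm laser at it. But that light can also convert cells above and below the focus, and tomorrow you would count them as daughters.

The alternative is primed conversion, in which blue light primes Dendra2 and red light converts it. It can mark one neuron in larval zebrafish spinal cord on an unmodified Olympus FV1200. In shallow gel, its converted zone is about a third as thick as the 405 nm zone, though it widens with depth. Chick tissue needs its own check.

Start by copying the working setup. Use a 60x NA 1.30 silicone objective, and choose a cell near the coverslip. Deliver 473 nm at 2–4 µW and 635 nm at 1–2 mW together, measured at the sample. Scan a 4–5 µm circle at 2 µs per pixel for several seconds to a minute.

In a spare slice, convert several cells each way, at your working depth and to equal, unsaturated red brightness, then inspect side views. If both methods leave neighbors clean, keep 405 nm. If both spread, go shallower. If only blue plus red is clean, switch.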